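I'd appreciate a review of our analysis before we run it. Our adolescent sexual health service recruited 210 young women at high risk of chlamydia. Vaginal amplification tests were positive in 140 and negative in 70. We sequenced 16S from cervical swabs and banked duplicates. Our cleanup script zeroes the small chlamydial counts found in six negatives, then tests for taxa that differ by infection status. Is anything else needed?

Keep those counts, because the six women may well be infected. A low detection limit cannot compensate for a swab that missed the organism.

1. Calculate the expected infected share of negatives as p(1−Se)/[p(1−Se)+(1−p)Sp]. With prevalence p of two-thirds, specificity Sp near 1 and sensitivity Se between 90% and 98%, you get about 4% to 17%. Your 9% fits.

2. Search all unfiltered libraries for Chlamydia trachomatis variants, checking blanks and neighboring wells for carryover.

3. Most importantly, extract the banked duplicates from negatives with reads and run species-specific qPCR in replicate. Add blanks and women negative by both methods. Most suspected cases should confirm, but support for that expectation is limited, and similar positivity in the comparison women would undercut it.

4. Count confirmed women as infected. Leave diagnostic positives where they are, whether or not they have reads.

5. Check that read abundance broadly rises with qPCR burden among infected women.

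6. Run your taxon comparison with the corrected labels, then with the originals as a sensitivity analysis.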